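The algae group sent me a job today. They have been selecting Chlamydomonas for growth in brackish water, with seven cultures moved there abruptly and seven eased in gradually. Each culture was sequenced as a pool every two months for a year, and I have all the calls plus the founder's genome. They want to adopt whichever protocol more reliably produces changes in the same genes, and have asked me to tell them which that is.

What they care about is change that lasts, so I need to think about what goes into my gene lists. I'll score overlap as Jaccard's J, intersection over union. Six rounds of sequencing give six chances to collect miscalls and variants that appear and vanish. Any that hit a gene in just one culture swell the union and add nothing shared. I could end up rejecting a protocol simply because its cultures have more one-off calls.

Raising the frequency threshold is tempting, but height on one date says little about duration. A chance-overlap correction would barely move J in a genome this large. I need the answer with and without the one-offs, so this is my order of work.

1. I'll strip out founder variants, synonymous changes and low-frequency calls.
2. I'll count sampling dates for each exact mutation in each culture. Counting by gene would let two unrelated one-offs pose as something durable.
3. I'll make an inclusive gene list and a second from mutations present on at least two dates. They needn't have fixed.
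4. I'll plot the number of genes dropped per culture against protocol, depth and sequencing run.
5. For each version I'll take mean J among gradual cultures minus mean J among abrupt ones. Each culture belongs to six pairs, so the test must permute cultures.
6. I'll send both gaps with their P values and base my advice on the second version.

If the gap mostly disappears and the apparent loser shed more genes, I'll say one-offs probably made it. If it stays, something else contributes. I can't predict which, and I mustn't translate a nonsignificant result into "equally reliable".

Anything new at month twelve fails my rule automatically, so I'll rerun with the high-frequency arrivals put back. I should also warn them that a useful lineage could have risen and been displaced around a single sample, and that hitchhikers and recurring mapping errors will pass the filter.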